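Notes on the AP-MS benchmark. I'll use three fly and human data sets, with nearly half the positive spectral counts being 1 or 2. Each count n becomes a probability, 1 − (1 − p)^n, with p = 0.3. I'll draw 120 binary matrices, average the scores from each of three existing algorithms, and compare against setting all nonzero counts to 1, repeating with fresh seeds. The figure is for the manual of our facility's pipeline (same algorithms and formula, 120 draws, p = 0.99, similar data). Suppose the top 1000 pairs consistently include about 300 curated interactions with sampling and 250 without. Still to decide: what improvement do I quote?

The benchmark uses p = 0.3, but the pipeline runs at 0.99, and that setting determines how much sampling does. At 0.3, a count of 1 appears in 30% of draws, a count of 2 in 51% and a count of 10 in 97%. Weak observations, nearly half the data, are strongly downweighted, which is the source of the gain.

At 0.99, a count of 1 appears in 99% of draws and a count of 2 in 99.99%. A single-spectrum hit is dropped from only about one of the 120 matrices, so the averaged scores will be almost identical to those from setting all nonzero counts to 1. I'd expect about 250 curated interactions, give or take some reshuffled ties. Fresh seeds only establish that the gain is reproducible at 0.3.

I therefore can't quote the 20% improvement for the pipeline as it stands. I'll rerun at 0.99 and report that figure, expecting little or no gain, or change the pipeline to 0.3 and quote 300 versus 250 with that setting stated.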